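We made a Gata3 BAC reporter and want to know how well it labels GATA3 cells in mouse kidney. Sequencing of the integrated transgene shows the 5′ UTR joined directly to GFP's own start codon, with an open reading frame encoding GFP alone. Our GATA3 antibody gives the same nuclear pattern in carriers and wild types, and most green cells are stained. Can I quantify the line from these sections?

Yes. Co-staining becomes circular when a reporter retains a piece of the native protein that the antibody binds. Your sequence shows that only GFP is made, and the unchanged nuclear staining agrees with that, so the two signals are independent.

Score cells in single confocal planes across several animals, including dim nuclei. Divide double positives by all GFP cells to report how often the label is correct. Then divide double positives by all GATA3 cells to report how much of the population it captures.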